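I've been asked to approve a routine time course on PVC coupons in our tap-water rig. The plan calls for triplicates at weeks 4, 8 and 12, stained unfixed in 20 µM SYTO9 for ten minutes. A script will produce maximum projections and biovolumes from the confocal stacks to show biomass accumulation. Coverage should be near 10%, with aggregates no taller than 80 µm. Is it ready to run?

The plan assumes that what we add gets all the way to its target. When the intervening material resists entry, the answer comes out low without anything looking broken. I remember that a greasy inhibitor can lose much of its apparent potency when its transporter sits in short, saturated lipids, possibly because it struggles to enter that membrane.

For us, the intervening material is the aggregate itself. Week 12 could be undercounted most, giving a convincing plateau in all three replicates.

I won't approve it yet. Films this slight can still contain aggregates with only a stained rind, probably from poor penetration, so that biovolume misses a four- to tenfold increase in cells. Projections could conceal that, so I'll add XZ and YZ inspection at each date. I'll also have half of every coupon sonicated for three minutes, scraped and rinsed for cell counts and intracellular ATP. Wherever aggregates look hollow, those measurements will set the trend.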